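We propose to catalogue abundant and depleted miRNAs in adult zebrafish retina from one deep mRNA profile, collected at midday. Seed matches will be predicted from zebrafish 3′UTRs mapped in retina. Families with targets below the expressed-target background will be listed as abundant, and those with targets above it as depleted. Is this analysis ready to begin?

Reviewers often distrust fish UTR annotation, but your tissue-specific maps answer that.

My reservation is the assumed symmetry. If plenty of a regulator pushes a signal down, it doesn't follow that a shortage pushes it above that of unrelated items. The neutral reading may already mean that the regulator is doing nothing.

In mammalian profiles this is probably why raised target sets identify no scarcer miRNAs than unshifted sets do. Their typically long, GC-poor 3′UTRs may contribute to the elevation. For zebrafish this is only a suspicion, but your "depleted" list could be a list of unusual gene sets.

Please revise before starting. Keep lowered targets as evidence suggesting abundance, and merge raised and unshifted families under "no detected repression". Compare UTR length and GC content among all three groups. Then sequence small RNAs from the same retinas and test each shifted group against the unshifted one. Restore the depleted category only if the raised group's miRNAs prove scarcer in that comparison.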